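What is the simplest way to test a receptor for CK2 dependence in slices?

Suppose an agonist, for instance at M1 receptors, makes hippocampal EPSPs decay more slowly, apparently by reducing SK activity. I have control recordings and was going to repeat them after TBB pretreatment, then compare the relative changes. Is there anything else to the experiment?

You could end up crediting CK2 for a block that never happened. TBB prolongs EPSPs even without working SK channels, leaving little extra slowing available although the agonist still inhibits SK. Relative changes hide this.

Instead, voltage-clamp pretreated and vehicle cells by perforated patch in TTX and XE-991. Measure tails after stepping from −50 to +10 mV for 100 ms, finishing in 100 nM apamin. Divide apamin-sensitive current in agonist by its pre-agonist value. If CK2 is necessary, TBB should raise that ratio toward 1. Published findings conflict, so try a TBB-only wash-in on your EPSPs too.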